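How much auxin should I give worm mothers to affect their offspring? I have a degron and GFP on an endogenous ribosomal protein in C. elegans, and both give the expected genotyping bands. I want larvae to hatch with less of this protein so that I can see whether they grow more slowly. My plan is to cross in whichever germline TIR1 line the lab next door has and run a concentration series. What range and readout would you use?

Best answer: Find out which promoter that line uses before you pour any plates. Germline drivers differ enough that a whole concentration series can come out flat. For RPS-26, *gld-1p* can fail to lower hatchling levels even at 1 mM. Ask for *sun-1p::TIR1*, which works in the germline and early embryo. Ubiquitous *eft-3p* is a fallback at 500 µM for 24 hours from L4, but expect a weaker growth effect and degradation in the mother's body as well.

Once you have the right line, do this:

1. Breed the tag and *sun-1p::TIR1* to homozygosity.
2. Keep mothers off auxin until L4. Put some on 250 µM IAA for 24 hours at 25°C and leave their siblings untreated. Wild type is a poor control because ribosomal tags make worms a little smaller.
3. Place embryos at the 1.5- to 2-fold stage in separate chambers with plenty of food and no auxin. Take images every 10 minutes. Budget for around 100 per condition, spread over three experiments.
4. Compute (fluorescence minus background)/area at hatching and divide by the control mean. You want 0.85-0.90. Fine-tune around 250 µM if needed, but if high doses do nothing, revisit the driver.
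5. Straighten each outline and treat it as a stack of discs to get volume. Run a three-point median filter, then take the robust regression slope of ln(volume) from about 2.5 to 6 hours after hatching.
6. Look for a loose positive correlation between early brightness and growth, and for both to recover during L1.

Don't dismiss a drop of only a tenth or so. It is enough to slow early growth.

This advice rests on one protein, and nobody has established why *gld-1p* fails, so let your own hatchling measurements decide. Also, you won't be able to tell whether the protein was lost in the mother or the embryo.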